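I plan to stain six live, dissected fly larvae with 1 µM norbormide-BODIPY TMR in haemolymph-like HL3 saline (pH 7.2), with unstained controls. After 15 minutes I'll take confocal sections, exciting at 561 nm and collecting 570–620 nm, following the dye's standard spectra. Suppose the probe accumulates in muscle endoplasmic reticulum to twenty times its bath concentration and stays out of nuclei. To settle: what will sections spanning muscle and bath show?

If these images misled you despite clean unstained controls, the fault would have to lie in how the probe behaves, since those controls only measure background. One candidate is that HL3 moves the dye's spectrum away from your settings. However, BODIPY TMR has a neutral chromophore that is largely insensitive to salts, sugars and pH near 7.2. It absorbs maximally around 545 nm and emits around 570 nm, so 561 nm excites its long-wavelength flank and your window collects much of the emission. Losing the signal would take a shift of tens of nanometres, whereas saline, or even entry into a membrane, should move it by roughly a few. That won't change the picture.

The controls also can't tell you whether brightness tracks concentration. The reticulum's tubules are thinner than the confocal resolution, so each voxel averages them with surrounding cytoplasm, while the probe may be somewhat brighter in membranes than in water. To erase a twentyfold enrichment, the reticulum would have to fill only about a twentieth of a voxel, with no probe around it. That may happen where the network is sparse, but dense perinuclear and sarcoplasmic reticulum should stand out comfortably. This affects the measured ratio much more than the pattern.

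You should see a bright reticular or banded network in the muscle, strongest around the nuclei, with the nuclear interiors appearing as dark ovals, often rimmed by labelled envelope. The bath should show a dim, even glow from the 1 µM probe, and the unstained larvae should be nearly dark. Expect the reticulum to be several times brighter than the bath, though not necessarily twentyfold. Your settings are suitable as planned, with the gain set so that the brightest reticulum doesn't saturate.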